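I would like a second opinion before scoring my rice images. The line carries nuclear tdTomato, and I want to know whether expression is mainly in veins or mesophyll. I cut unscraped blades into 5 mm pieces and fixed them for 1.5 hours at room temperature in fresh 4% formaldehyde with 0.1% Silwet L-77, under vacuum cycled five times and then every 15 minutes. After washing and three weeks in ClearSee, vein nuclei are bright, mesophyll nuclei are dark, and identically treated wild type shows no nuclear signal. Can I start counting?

Yes, count the stacks you have. Dark cells in cleared rice blades become misleading when the fixation was inadequate for the particular fluorescent protein. That is a concern for mClover3 prepared without both scraping and a three-hour fix, and for mNeonGreen even after a night in fixative. Your reporter is tdTomato, for which the 1.5 hours you gave it under cycled vacuum is sufficient. You have no reason to repeat the preparation with scraping or a longer fix.

Set a detection threshold using the wild type acquired at the same settings, and apply it consistently. Assign cells to vein or mesophyll by their anatomy, then score both tissues over a comparable range of depths. Follow each nucleus through adjacent optical sections so that you count it only once. Calculate the positive fraction for each tissue in each plant, and use plants as your replicates.

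If the counts bear out what you see, report that detectable expression in this line is mainly in the veins, and give the fixation conditions in your methods.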